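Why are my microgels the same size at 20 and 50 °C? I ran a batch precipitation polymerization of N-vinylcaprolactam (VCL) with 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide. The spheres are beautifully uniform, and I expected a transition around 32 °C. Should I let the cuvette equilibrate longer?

Your particles probably contain almost no VCL. Fast comonomers with hydrophobic groups near the backbone can exclude it, leaving uniform spheres with no responsive shell. Waiting would not fix that.

Check dialyzed, dried, weighed material by proton NMR in deuterated chloroform, quantifying pyrazole against an internal standard. If comonomer accounts for nearly all the mass and poly(VCL) peaks are missing, remake the particles with a long-spacer pyrazole methacrylate. Alternatively, add your comonomer about three minutes after initiating VCL and crosslinker. That only reduces enrichment, so measure composition again.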